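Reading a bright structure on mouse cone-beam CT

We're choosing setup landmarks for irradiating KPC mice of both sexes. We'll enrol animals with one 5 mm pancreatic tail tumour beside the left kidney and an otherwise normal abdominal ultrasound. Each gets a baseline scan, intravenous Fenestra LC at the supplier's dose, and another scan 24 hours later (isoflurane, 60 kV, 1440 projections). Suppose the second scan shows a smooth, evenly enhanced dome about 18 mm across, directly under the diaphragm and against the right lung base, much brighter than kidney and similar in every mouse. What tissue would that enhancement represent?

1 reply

Start with where the agent goes. Fenestra LC is an iodinated lipid emulsion that resembles chylomicron remnants and is taken up by hepatocytes. By 24 hours the blood pool should have largely cleared, while liver can remain enhanced. It is not filtered like a conventional water-soluble contrast agent, so a much dimmer kidney is expected.

In KPC mice it is reasonable to wonder about tumour. However, your primary is 5 mm across and beside the left kidney, which is the wrong size and place. Liver metastases lack hepatocytes and would usually appear as darker defects within enhanced tissue. They would also vary between animals, and an 18 mm mass would hardly accompany an otherwise normal ultrasound.

Other normal structures can brighten too. The spleen can accumulate lipid particles, but it is an elongated organ on the left. The gallbladder receives excreted contrast and may be conspicuous at this time, but it measures only a few millimetres. The heart lies above the diaphragm and should have faded with the blood. None of these would make a broad, uniform cap beneath the right lung.

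Could something besides contrast have changed between scans? Positioning and breathing will differ a little, and isoflurane can produce some collapse at the lung bases. Collapsed lung would be on the thoracic side, though, and would tend to be patchy and inconsistent. Respiratory motion blurs the diaphragmatic edge, while beam hardening at 60 kV shifts grey values, but neither should create the same evenly bright, organ-sized dome in every mouse of both sexes.

That enhancement represents normal liver parenchyma, specifically the hepatic dome, with contrast retained in hepatocytes. Its position, width, smoothness and consistency all agree with how the agent is handled, so I am very confident of the identification. I would label it as liver on your landmark list, and I see no reason for additional imaging to establish what it is.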